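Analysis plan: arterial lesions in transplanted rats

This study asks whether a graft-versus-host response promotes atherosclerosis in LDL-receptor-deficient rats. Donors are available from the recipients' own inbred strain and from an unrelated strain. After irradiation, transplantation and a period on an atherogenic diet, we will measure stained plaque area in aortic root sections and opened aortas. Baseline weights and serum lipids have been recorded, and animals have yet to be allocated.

Compare unrelated-strain marrow plus T cells with the same marrow lacking T cells, and treat this as the primary analysis. Use T-cell-depleted marrow throughout, and confirm in a pilot that it causes little graft-versus-host disease.

A direct comparison between donor strains would confound alloreactivity with inherited susceptibility, because the graft supplies plaque macrophages. In mice, this influence can apparently reverse the answer: resistant BALB/b grafts can leave less plaque than syngeneic B6 grafts although their T cells aggravate disease.

For each donor, calculate D as mean plaque area with T cells minus mean area without them. The syngeneic pair serves to establish whether T cells have an effect without a mismatch. Fit area against donor, T-cell addition and their interaction. A positive allogeneic D, a syngeneic D near zero and a clear interaction would support harm from alloreactivity. Report lipoproteins alongside, since that harm could act through cholesterol.

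The mouse evidence is mixed and may not extend to rats. Check the donor effect by comparing the marrow-only arms before interpreting any contrast across strains.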